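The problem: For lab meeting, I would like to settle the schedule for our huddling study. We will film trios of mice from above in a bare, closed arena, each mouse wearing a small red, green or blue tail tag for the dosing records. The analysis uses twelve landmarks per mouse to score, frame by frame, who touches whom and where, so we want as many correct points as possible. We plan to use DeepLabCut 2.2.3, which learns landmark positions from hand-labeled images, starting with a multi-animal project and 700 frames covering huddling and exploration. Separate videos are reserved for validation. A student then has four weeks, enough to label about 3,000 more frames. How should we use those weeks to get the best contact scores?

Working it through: Let's price the labeling first. At 36 points per frame, 700 frames already provide up to 25,200 points. Another 3,000 means 108,000 more, or one every five seconds for four working weeks. That pays if finding landmarks is what limits the scores.

But is it? As I know the software, multi-animal DeepLabCut detects points, assembles them into animals, and then links those through time. In a huddle, a neighbor's shoulder can be closer than a mouse's own, so correctly detected points can be misassigned or discarded. If detection were 90% and the later stages kept 70%, we would get 63%. Raising detection to 95% gives only about 67%, whereas keeping 95% gives 86%. Those figures are illustrative, and more labels can help assembly too, but the losses would cluster exactly where contacts happen.

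Do we need assembly at all? The arena is closed, there are always three mice, and the dosing tags make them distinguishable. We could use a single-animal project with 36 landmarks, such as red nose, green nose and blue nose. Each gets its own prediction in every frame, with no grouping or stitching step to drop it.

That could fail because the tags are small, far from the nose, and sometimes buried. The network sees a fairly wide region, so distance alone need not defeat it, but hidden tags remain a real risk. It could return more points while putting them on the wrong mouse. Mice entering or leaving would also break the scheme, as could similarly colored clutter, but your arena excludes both.

I'm unsure which model wins in the tightest huddles, but quite confident that finding out is worth a few days before committing a month. I would label the initial 700 frames consistently by tag color, convert those same labels into the 36-landmark project, and train both versions in week one. Compare correctly placed, correctly identified points and contact scores on huddles from the validation videos, counting missing points as errors. Then spend the remaining weeks labeling the winner's failures in training videos, stopping when contact scores level off.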